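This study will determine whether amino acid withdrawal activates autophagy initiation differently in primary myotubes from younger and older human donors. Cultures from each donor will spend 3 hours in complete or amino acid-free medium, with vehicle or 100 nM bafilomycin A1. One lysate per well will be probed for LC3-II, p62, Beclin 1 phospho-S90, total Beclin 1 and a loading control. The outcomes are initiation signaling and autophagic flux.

Half of the lysates used to assess signaling will come from cells exposed to bafilomycin, at a dose that can induce S90 phosphorylation in complete medium. An age difference in drug sensitivity could therefore pass for a difference in nutrient sensing.

The primary signaling endpoint will use vehicle wells only. With P defined as phospho-S90 divided by total Beclin 1, we will calculate P(withdrawal)/P(complete) for each donor and compare age groups. Treated and vehicle wells will never be pooled.

Because evidence for the drug effect is qualitative and comes from cancer lines, we will measure it in myotubes as P(complete, bafilomycin)/P(complete, vehicle). If it is comparable to the withdrawal response, we will pilot briefer treatments that still accumulate LC3-II.

Separate fed wells will receive 5 mM N-acetylcysteine for 1 hour before drug or vehicle. Suppression of the induced band will be taken as support for a role of reactive oxygen species.

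Flux will be the bafilomycin-minus-vehicle difference in loading-normalized LC3-II within each medium, corroborated by p62 loss in vehicle wells.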